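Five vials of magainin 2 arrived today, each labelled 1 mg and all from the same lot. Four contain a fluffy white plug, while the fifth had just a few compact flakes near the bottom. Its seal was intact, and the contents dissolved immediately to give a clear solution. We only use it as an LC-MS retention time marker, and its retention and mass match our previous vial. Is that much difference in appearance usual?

Yes, that's quite usual, even within one lot. A milligram of freeze-dried peptide forms a very fragile plug that is mostly empty space. It can break into flakes during shipping, or shrink if that vial froze or dried slightly differently from its neighbours, so the apparent volume tells you very little about how much is there.

With an intact seal, a clear solution and the expected retention time and mass, you've already checked everything that matters for a retention marker. Go ahead and use it.

Freeze the solution in small aliquots in low-binding polypropylene, since dilute magainin can stick to glass. Keep the other four vials dry at −20 °C, and let each reach room temperature before opening to avoid condensation. A brief spin or tap first will bring down any loose flakes caught in the cap.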